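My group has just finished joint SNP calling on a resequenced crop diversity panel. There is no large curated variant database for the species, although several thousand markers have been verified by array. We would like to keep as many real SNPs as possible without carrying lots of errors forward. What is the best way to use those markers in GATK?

First find out which markers your own reads measure well. Look them up in the raw calls and reject those with QD < 2, FS > 60, MQ < 40 or SOR > 3. Then run variant quality score recalibration on the entire raw callset, with the retained markers serving as both training and truth.

Array verification proves only that a variant exists. Leaving poorly called markers in teaches the model bad examples, and a 99.9% sensitivity target forces the cutoff down to keep them, bringing many probable errors along.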